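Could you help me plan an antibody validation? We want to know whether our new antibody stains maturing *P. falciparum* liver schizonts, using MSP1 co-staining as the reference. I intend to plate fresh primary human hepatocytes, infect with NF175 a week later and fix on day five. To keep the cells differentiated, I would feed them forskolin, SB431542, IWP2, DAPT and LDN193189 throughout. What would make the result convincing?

You first need well-developed schizonts, since faint staining of underdeveloped ones would tell you little about the antibody. Your feeding plan works against that. Those five compounds together support falciparum schizont size and number poorly in human hepatocytes cultured for a week beforehand, despite the help that IWP2, SB431542 and DAPT each give alone.

Make IWP2, at 0.5 µM, the sole additive in serum-free Williams' E with B27. It increases size, DNA content and MSP1, which is your reference signal. Either SB431542 or DAPT would be the pick if parasite numbers were your priority.

Begin the day after plating and feed daily. Suspend treatment for a three-hour inoculation in medium with 10% heat-inactivated human serum, then go back to B27 and IWP2. That return matters, as the benefit vanishes if infected cells remain in conventional serum-containing medium.

At fixation, include uninfected wells and wells stained without primary antibody to establish background. Then judge the new antibody by its signal in the MSP1-positive schizonts from your IWP2 cultures.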